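In cells stably expressing fluorescent dCas9 from a strong constitutive promoter, one U6 guide cassette plus a PAMmer (a PAM-supplying oligonucleotide) can give no obvious cytoplasmic labeling of even an abundant mRNA. A usable spacer then looks like a failure.

In such cells, guide dose can limit how much dCas9 moves to the cytoplasm. A likely explanation is that too little dCas9 gets loaded to label the transcript, although extra guide might also release it from nucleoli without target binding. In any system, unloaded fluorescent dCas9 only adds background.

Put three or six tandem copies of the guide cassette on one plasmid with an mCherry marker, and deliver it with the PAMmer. Use 500 ng total plasmid per well of a 24-well plate and image at 24 hours. The cytoplasm-to-nucleus fluorescence ratio rises with cassette number, and nucleolar signal falls. The cost is building a repetitive construct.

To reduce guide-free cytoplasmic background, express dCas9 from the inducible TRE3G promoter, adding 1.0 μg/mL doxycycline 12 hours before transfection. This requires a separate stable line and titration for your cells. With six cassettes and PAMmer against an abundant transcript, almost all the dCas9 can leave the nucleus. Don't assume that inducible expression makes one cassette enough.

Scarce transcripts can remain undetectable with inducible dCas9-EGFP. For these, use inducible dCas9 carrying 24 SunTag epitopes with scFv-sfGFP, and target three sites with two cassettes each, plus PAMmers. This gives discrete spots and better signal-to-noise, at the cost of more components and a bulkier label.

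The advantage over one cassette holds for ACTB and GAPDH in a CMV-dCas9-EGFP U2OS line. A different dCas9 level or delivery method might change the requirement, and six isn't an established optimum. In a similar setup, keep dCas9 low and include a multi-cassette plasmid in your first pilot.

Alongside it, run one cassette, giving both versions PAMmer and copy-matched non-targeting controls at equal total DNA. Measure the ratio and absolute cytoplasmic intensity in marker-positive cells. If the control rises as much, treat the shift as nonspecific. If nothing rises, check delivery, PAMmer, spacer and dCas9 level. Confirm targeting with smFISH.

Cassette number is irrelevant when dCas9 is delivered preloaded, and an existing constitutive line with tandem guides is reasonable for bulk relocation with abundant targets. Keep one cassette if it already gives adequate, smFISH-validated labeling above control. Otherwise, add cassettes before redesigning the spacer.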